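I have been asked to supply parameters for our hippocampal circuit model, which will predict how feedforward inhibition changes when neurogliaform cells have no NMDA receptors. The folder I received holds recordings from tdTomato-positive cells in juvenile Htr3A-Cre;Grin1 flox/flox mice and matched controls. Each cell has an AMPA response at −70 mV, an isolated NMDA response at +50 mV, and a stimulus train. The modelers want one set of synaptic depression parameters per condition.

The simulated cells will have no NMDA current, so I need to fit real cells that have none. Red fluorescence will not find them for me. With this driver I should expect only around a quarter to qualify, while around half retain NMDA/AMPA ratios over 1. A fit to the mutant average could carry half the true change into every simulation.

Could age have solved this? No, juveniles escape about as often as neonates. The allele gives almost complete loss with Nkx2.1-Cre, but that does not transfer between drivers. My expected fractions are only loosely established, so I will count them in this folder.

First I will divide each NMDA peak by its AMPA peak and mark the lowest control value. Then I will sort mutants into absent, reduced and control-range responses, checking raw NMDA amplitudes because bigger AMPA currents also shrink the ratio. After plotting depression against ratio, I will fit the knockout parameters to the cells without current.

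The escapers give me a comparison within the same slices. If they also differ from wild type, I must warn the modelers that part of the change probably comes from the network.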